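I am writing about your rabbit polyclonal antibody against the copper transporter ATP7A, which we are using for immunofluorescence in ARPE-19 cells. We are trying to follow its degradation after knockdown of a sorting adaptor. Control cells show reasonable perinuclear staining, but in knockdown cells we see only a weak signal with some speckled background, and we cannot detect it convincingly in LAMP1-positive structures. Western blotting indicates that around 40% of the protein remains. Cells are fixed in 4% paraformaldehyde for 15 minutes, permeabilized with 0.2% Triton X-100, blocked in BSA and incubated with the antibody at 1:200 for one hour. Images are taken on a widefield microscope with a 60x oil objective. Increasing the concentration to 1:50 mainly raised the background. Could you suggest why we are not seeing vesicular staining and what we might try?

The most likely explanation is that ATP7A is degraded soon after reaching lysosomes, destroying the epitope before it accumulates. We suggest treating control and knockdown cells with 100 µM leupeptin plus 10 µM each of E-64d and pepstatin A overnight, or 100 nM bafilomycin A1 for 4 to 6 hours, alongside vehicle controls. Recovery on a blot, together with staining in LAMP1-positive structures, would support lysosomal degradation. Prolonged bafilomycin can hold some proteins in the Golgi. This may not apply to ATP7A, but if the rescued signal is in the Golgi, check with the protease inhibitors before ruling out lysosomes.

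Triton may also be extracting protein from these vesicles. Please compare it with 0.05 to 0.1% saponin, kept in the blocking, antibody and wash buffers. Return to 1:200, incubate overnight at 4 °C and block with 5% serum from the secondary's host species. Spinning the diluted antibodies for 10 minutes at top speed often removes speckles.

Finally, the remaining 40% may be spread too thinly to see by widefield imaging. Confocal stacks or deconvolution should help, with identical settings across samples. A secondary-only control and ATP7A-depleted cells will show which puncta are real. Keep the medium and serum batch constant, since copper moves ATP7A out of the Golgi.

If the blot recovers but staining remains weak, tagged ATP7A expressed at a low level is a good alternative. If ATP7A does not recover even after overnight inhibition, check its mRNA and try 10 µM MG132 for 4 to 6 hours to test for proteasomal loss.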